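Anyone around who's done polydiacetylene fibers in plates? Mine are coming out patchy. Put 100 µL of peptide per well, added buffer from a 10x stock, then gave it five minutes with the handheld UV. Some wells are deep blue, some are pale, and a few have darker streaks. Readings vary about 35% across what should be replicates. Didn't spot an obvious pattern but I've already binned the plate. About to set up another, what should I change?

I'd change the mixing first. Streaks suggest that the 10x buffer is gelling the peptide where it lands, before it can spread. Uneven light from the handheld is the next suspect.

1. Combine equal volumes of 2x peptide and 2x buffer, mixing immediately and identically for each well. If it stays pipettable, make one master mix and dispense 100 µL per well by reverse pipetting.
2. Spin briefly to remove bubbles, then let it assemble covered and dark for a fixed time, say 30 to 60 minutes.
3. Take the lid off and clamp the 254 nm lamp about 5 to 10 cm above the plate, after a few minutes of warmup. Use a compact block of central wells and rotate the plate 180 degrees halfway through. A UV crosslinker is better if you have one.
4. Try 1, 2, 5 and 10 minutes on spare wells and pick a time on the blue plateau, before it shifts toward red.

Before committing a full plate, run six wells each of the old and new mixing methods, interleaved, and photograph them. Streaks within wells point to mixing, while a gradient across wells points to the lamp. If it's still patchy, polymerize one batch in an open dish and dispense afterward, or, if it gels, average several read positions per well.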